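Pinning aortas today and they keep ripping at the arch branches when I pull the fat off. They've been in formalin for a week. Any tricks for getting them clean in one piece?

Cut the fat away instead of pulling it, because traction goes straight to the branch points, where the wall tears most easily. A week in formalin makes the tissue stiffer and the fat more stubborn, but the aortas are still perfectly usable.

Rinse them in PBS for 30 to 60 minutes, then work submerged under a dissecting scope on black wax or silicone. Anchor both ends with minutien pins, leaving a little slack. Lift small tufts of fat with fine forceps and snip parallel to the wall with spring scissors. Do the descending aorta first and the arch last, keeping the three branches long as handles, then trim them to a millimeter or two.

Finish cleaning before opening the vessel. Cut along the inner curvature and down its length, then along the outer curvature through the branches, so the arch lies flat in a Y without stretching. If fat won't budge, stain with Oil Red O or Sudan IV before opening, which shows what still needs trimming.

Keep the torn ones, since you can pin the pieces together and measure lesion area as long as none is missing. Next time, remove most of the fat in situ while the vessel is still tethered, fix overnight and store in PBS at 4°C.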